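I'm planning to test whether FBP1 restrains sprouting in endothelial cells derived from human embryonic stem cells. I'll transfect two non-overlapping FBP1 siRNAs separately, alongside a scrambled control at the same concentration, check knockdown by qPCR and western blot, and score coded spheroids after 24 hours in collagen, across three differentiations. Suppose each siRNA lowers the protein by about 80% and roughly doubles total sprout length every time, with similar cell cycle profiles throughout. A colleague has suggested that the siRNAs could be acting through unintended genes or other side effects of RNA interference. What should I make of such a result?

I first ask what total sprout length responds to. Over 24 hours it reflects how many cells invade the collagen, how far they move and, to a lesser extent, how many cells there are. Similar cell cycle profiles make a proliferation difference an unlikely explanation for a doubling, and the western blot shows that the intended protein really has fallen.

Next I consider the colleague's concern. An siRNA can repress many unintended transcripts through its short seed sequence, and some could affect migration. If FBP1 had no role, though, I would expect two unrelated sequences to behave differently, with perhaps one changing sprouting and the other doing little or reducing it. Here both would have to hit unintended genes that increase sprouting, and by about the same amount. That is possible but much less likely than their acting through the target they share. I would glance at the sequences to confirm that the seeds differ, since non-overlapping siRNAs nearly always have different ones.

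Then there are the general effects of transfection, such as lipid stress, competition for the silencing machinery and innate immune activation. The scrambled control at the same concentration shares most of these. Immune activation can depend on sequence, but interferon responses generally suppress endothelial sprouting. Could the control itself be halving sprouting, making both knockdowns look high? That would require substantial inhibition peculiar to that sequence, with no accompanying cell cycle disturbance, and nothing here points to it. Mock-transfected spheroids would readily reveal it.

I would take the result as good evidence that FBP1 restrains sprouting in these cells in this assay. Two independent siRNAs with matching knockdown and phenotype make off-target action an unlikely explanation. Rescue with siRNA-resistant FBP1 would strengthen the case, and a catalytically inactive version would address mechanism, but I wouldn't need either to draw that conclusion.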